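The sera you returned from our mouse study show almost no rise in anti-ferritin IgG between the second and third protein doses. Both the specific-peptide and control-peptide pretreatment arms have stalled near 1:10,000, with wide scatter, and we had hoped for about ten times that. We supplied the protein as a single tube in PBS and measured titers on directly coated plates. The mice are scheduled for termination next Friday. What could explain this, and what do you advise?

Since both arms stalled, we would first suspect something they share, most likely the ferritin. A single tube used for every dose may have deteriorated through storage or repeated thawing, giving weak, uneven doses. Please spin an aliquot, measure the soluble protein, and compare it with fresh material on a native gel. Iron makes A280 unreliable, so use a Bradford assay. If it has deteriorated, replace it with single-use aliquots.

The assay is the next possibility, because direct coating can distort ferritin, and coating from that same tube would compound the problem. Rerun all bleeds together with a known positive antibody, comparing old ferritin, fresh ferritin and ferritin captured by a non-mouse antibody. If titers rise, the mice may be fine.

Otherwise, this may be a real plateau from closely spaced doses, a weak adjuvant, tolerance to a conserved ferritin, or suppression by the pretreatment. We should review the dosing records together, though testing the last possibility needs a protein-only group.

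Please try to run these checks by Wednesday. If the titers really are low, we advise postponing termination, protocol permitting, and giving 25 to 50 µg of fresh ferritin in adjuvant at least four weeks after the last dose, with a bleed ten days later. If Friday is fixed, ask us to save terminal sera and viable splenocytes.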